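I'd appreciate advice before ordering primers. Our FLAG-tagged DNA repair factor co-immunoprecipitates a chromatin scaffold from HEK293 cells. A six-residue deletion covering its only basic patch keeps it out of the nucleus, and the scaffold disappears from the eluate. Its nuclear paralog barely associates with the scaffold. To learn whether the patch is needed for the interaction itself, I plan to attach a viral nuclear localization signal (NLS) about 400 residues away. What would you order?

Order primers for two point mutants of the native patch, with no extra NLS. Your proposed construct could recover the scaffold even if the patch helps bind it, possibly because the viral signal supplies a similar basic surface. Protein chains bend, so 400 residues is no protection.

Align the patch to the four-residue core of a classical monopartite NLS. Leave positions one, two and four alone, since importin needs them. Change position three to alanine in one construct and to a milder alternative in the other, ideally the residue found there in the paralog's NLS. Stain for FLAG to verify that both are nuclear, then precipitate them beside wild type and the deletion.

If a nuclear mutant loses the scaffold, the patch contributes beyond import, although direct contact remains unproven. If both retain it, the basic residues might still do both jobs.

For further support, rebuild your patch at each candidate NLS in the paralog and check localization and association. Only a gain is informative. Evidence on how often rescues mislead is thin, so let your own mutants guide you.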